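Anyone imaging synapses daily might assume that a spot missing from its old position has been eliminated. In developing mouse cortex, however, presynaptic spots can move within minutes. Each relocation is then scored as a loss plus a gain, and turnover comes out too high. Following individuals takes rapid movies.

Field ecologists can overstate turnover too. A stale food pile judged fresh makes an empty plot seem colonised, and then abandoned when next surveyed. Unambiguous records are needed to estimate such mistakes. Both methods watch many sites and read every discrepancy as biological change, a habit that also matters in our sequencing work.

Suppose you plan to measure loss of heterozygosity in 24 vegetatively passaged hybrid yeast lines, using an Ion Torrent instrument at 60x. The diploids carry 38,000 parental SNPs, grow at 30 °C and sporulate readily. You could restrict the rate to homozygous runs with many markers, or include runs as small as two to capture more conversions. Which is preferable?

Markers are your watched sites, and a briefly homozygous stretch may be as misleading as the missing spot or stale pile. Including every one would probably inflate the rate. Selecting large spots does not rescue the imaging, since they also move, but selecting well-supported tracts should help here, because local errors are unlikely to span many markers.

Prefer the restricted count. Runs under ten SNPs, notably two or three, can be artifacts even at 70x with unique mapping and indel realignment, probably arising in diploid genotyping. The boundary needs verifying for your instrument and depth.

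1. Provisionally accept runs of at least ten SNPs before merging.
2. Sporulate several lines and sequence all four spores of a tetrad from each.
3. Score 4:0 as confirmation, and 2:2 or 3:1 as contradiction.
4. Apply to all lines the smallest SNP cutoff at and above which nothing is contradicted.
5. Exclude shorter runs from the rate, listing confirmed ones separately.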